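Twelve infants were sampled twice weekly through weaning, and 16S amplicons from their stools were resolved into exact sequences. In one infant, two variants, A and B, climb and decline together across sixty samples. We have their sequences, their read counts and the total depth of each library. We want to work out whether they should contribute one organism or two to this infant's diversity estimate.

Let strain s have abundance nₛ(t) and carry aₛ copies of A and bₛ copies of B. Reads sample gene copies, so with equal amplification the ratio of expected counts is

R(t) = Σ aₛnₛ(t) / Σ bₛnₛ(t).

One strain carrying both gives R = a/b, a constant plus counting noise. Two species carrying one variant each give R = a₁n₁/(b₂n₂), equally constant whenever ecology fixes n₁/n₂. Two strains carrying both, at 1:3 and 3:1, let R wander between 1/3 and 3. Hence flatness cannot prove a shared cell, and autocorrelation cannot rule one out.

We therefore need independent information on a and b, which genomes supply. Classify A and B, then search both against whole genomes of their taxa and close relatives. Exact, full-length matches at separate loci in one genome show that a and b can both be positive, so merge if covariation is tight. Close matches to different taxa, with cross-matches far outside ordinary copy divergence (roughly 1% or less), support separation. Otherwise, report both counts.

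References only stand in for resident strains, with unknown reliability. Compare R with a/b, and sequence the infant's isolates if the answer is critical.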